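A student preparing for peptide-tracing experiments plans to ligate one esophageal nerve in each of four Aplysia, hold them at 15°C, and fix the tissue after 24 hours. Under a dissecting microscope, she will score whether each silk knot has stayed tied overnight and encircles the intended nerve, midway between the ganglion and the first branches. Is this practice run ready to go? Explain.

Model answer. An early, one-off inspection is risky whenever the outcome takes time to emerge, because delay is then recorded as failure. Thus enzyme delivered into mouse brain ventricles stains hippocampal neurons at two days but seems not to reach them at one.

Locating cell bodies with this ligation would carry that risk. Peptide staining needs three days to fade reliably on the disconnected side, and may never build up at the tie.

Her nerves may well be unchanged in that respect, but she is scoring the position and security of a thread. Both are visible at 24 hours whatever the peptide is doing. She should run the plan as written.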